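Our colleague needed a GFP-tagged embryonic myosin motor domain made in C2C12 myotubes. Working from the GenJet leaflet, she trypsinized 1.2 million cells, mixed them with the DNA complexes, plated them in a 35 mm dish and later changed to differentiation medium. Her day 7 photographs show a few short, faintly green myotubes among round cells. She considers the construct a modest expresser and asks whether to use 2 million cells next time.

These photographs cannot tell her how good the construct is. Suspension transfection itself produces sparse, dim myotubes, and extra cells do not correct that. Detachment and concentrated polymer may stress cells that need close contact to fuse, although this explanation is unproven. Waiting to transfect mature myotubes would fail too.

The essential revision is to transfect an undisturbed monolayer and differentiate it that day. She should seed 300,000 myoblasts and wait roughly 36 hours for 95% confluence. After letting 2 µg plasmid and 8 µL GenJet sit in 200 µL serum-free DMEM for 15 minutes, she should swap the dish's medium for a separate 200 µL serum-free DMEM and add the mixture dropwise. The dish needs 20 minutes at 37°C, then 3.5 hours with 2 mL growth medium added.

She should then rinse with PBS and feed daily with differentiation medium containing 2% horse serum and 1 µM insulin. On day 7, she can check for elongated myotubes and judge the construct by fluorescence and Western blot.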